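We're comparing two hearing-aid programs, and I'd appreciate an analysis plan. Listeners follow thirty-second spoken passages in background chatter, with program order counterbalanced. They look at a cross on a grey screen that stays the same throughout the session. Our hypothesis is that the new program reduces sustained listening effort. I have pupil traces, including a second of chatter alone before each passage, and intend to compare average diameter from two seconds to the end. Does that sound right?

Yes, your window is suitable. Leaving out the opening seconds causes trouble when the question concerns responses to the onset of luminance-matched images, because category differences, including brief constrictions, can emerge within half a second. Your display never changes, and your hypothesis concerns only sustained effort, so there is no early visual response to preserve.

1. Remove blink artefacts, interpolate short gaps and reject poorly tracked trials by a rule fixed beforehand.

2. Subtract the mean diameter during the preceding second of chatter from each trace. Check that these baselines are comparable between programs.

3. Average from 2 to 30 seconds, then average passages for each listener and program.

4. Calculate each listener's difference, new minus old, and report the mean difference with its confidence interval and a paired test.

5. Show the time courses alongside comprehension scores, if you have them, since pupils can also shrink when listeners give up.

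Less sustained dilation under the new program, with comprehension at least as good, would support your prediction of reduced effort.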